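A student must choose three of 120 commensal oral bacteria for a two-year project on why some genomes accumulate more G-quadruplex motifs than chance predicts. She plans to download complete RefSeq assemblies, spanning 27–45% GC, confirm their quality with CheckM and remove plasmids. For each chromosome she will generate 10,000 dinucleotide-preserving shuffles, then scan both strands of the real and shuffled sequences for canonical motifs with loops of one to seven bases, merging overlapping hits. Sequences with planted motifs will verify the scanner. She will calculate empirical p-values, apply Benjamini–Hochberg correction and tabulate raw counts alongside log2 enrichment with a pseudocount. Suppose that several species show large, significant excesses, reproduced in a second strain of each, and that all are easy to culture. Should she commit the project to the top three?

An excess only has meaning relative to what we call chance, so let's look at what the shuffles preserve. They retain chromosome-wide GC content and dinucleotide frequencies, which deals with simple composition differences between species. Complete assemblies, planted motifs and merged hits make technical miscounting unlikely. Ten thousand shuffles also give enough p-value resolution for 120 corrected tests.

However, shuffling spreads guanines evenly, and real chromosomes do not. Many low-GC bacteria strongly favour G on the leading strand, and their ribosomal RNA operons are relatively GC-rich. A canonical motif needs twelve guanines, so its frequency rises very steeply with local G content. As a rough illustration, if a strand has 20% G along one half and 15% along the other, we expect two to three times as many motifs as at a uniform 17.5%. That excess requires nothing specific to quadruplexes.

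Most of each chromosome also encodes protein. Codon preferences and glycine-rich or proline-rich repeats can produce clustered G runs on one strand or the other, and dinucleotide shuffling erases that structure. A second strain shares these features, so it would reproduce a misleading excess just as faithfully as an interesting one.

Small expected counts at 27% GC could also make the ranking sensitive to the pseudocount, although her raw counts should expose that. They cannot reveal whether the expectation itself is appropriate. Easy culture makes the project feasible, but she could still spend two years studying ordinary strand bias and coding constraints.

She should not commit yet. I would make one change: rerank the genomes against a null that preserves their organisation, shuffling synonymous codons within each gene and dinucleotides locally elsewhere, then choose three whose excess remains substantial. I am fairly confident that the present ranking risks selecting for background composition, though we cannot tell whether her current favourites will survive until she runs that comparison.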